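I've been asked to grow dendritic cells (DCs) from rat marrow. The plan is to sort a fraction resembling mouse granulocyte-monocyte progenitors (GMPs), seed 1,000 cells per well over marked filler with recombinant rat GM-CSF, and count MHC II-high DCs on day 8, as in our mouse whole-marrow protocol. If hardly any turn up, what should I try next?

The obvious worry is a cytokine from the wrong species, but ours is the rat protein.

What bothers me more is that an unfamiliar population gets one inspection, on a date that suits other cells. Until enough time passes, slow development and no development give the same reading. Bacterial geneticists meet this with sulfonamides: resistant E. coli grow so sluggishly under the drug that a zone empty at the usual two days can hold colonies after a week.

My day 8 could be that two-day reading, and I might discard a productive fraction as having no DC potential. For rat cells this is only a suspicion, but the mouse gives grounds for it. There, in GM-CSF, DCs from monocyte-dendritic cell progenitors peak by about day 7, while those from GMPs peak after the second week and are mainly CD32b-positive. Mouse GMPs need a three-week culture, and stretching to day 10 falls well short.

So I'll try 21 days before changing the sort, replacing half the medium every three to four days. I'll count replicate wells on days 7, 14, 17 and 21, multiplying live cells by the donor fraction and by the DC fraction among donor cells. If rat progenitors share the lag, that number should climb late, and I'll harvest where it peaks.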